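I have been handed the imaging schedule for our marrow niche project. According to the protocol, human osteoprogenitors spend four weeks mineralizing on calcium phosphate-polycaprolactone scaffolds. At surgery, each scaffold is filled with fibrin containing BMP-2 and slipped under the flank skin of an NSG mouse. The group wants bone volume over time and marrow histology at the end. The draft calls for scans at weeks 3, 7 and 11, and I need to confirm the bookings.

My first question is whether there will still be anything to measure at week 11. I would doubt it if these constructs relied on preculture alone. Under the skin, without an osteoinductive factor, a mineralized hydrogel can lose its mineral after about five weeks, and a scaffold like ours may never mineralize in vivo. But our fibrin contains BMP-2, and it goes in at implantation. That is the condition under which I expect lasting bone, so the draft schedule is appropriate. Stopping at week 3 would only cut short the development of the trabecular bone and marrow we want.

I will go ahead with the ordinary workflow.

First, I will scan each scaffold before surgery, so that its coating and cultured mineral are recorded and are not mistaken for new growth.

Second, I will confirm the sessions at weeks 3, 7 and 11. Voltage, voxel size and reconstruction will stay the same, and a hydroxyapatite phantom will provide the density calibration.

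Third, I will outline each implant, exclude the nearby skeleton and apply one fixed threshold to the whole series. I will record mineralized volume and mean mineral density, and multiply them to obtain mineral content. Subtracting each implant's baseline will give its net gain.

Fourth, I will plot the trajectory of each implant and summarize by mouse, since two implants in one animal are not independent.

Fifth, I will collect the tissue after the final scan and have it sectioned to confirm bone and marrow, which a dense CT signal cannot establish alone. Mouse cells may build some of that bone, so I will request human-specific staining if the group wants to say whose cells are in it.

Nothing in the protocol needs changing, and I can send the bookings today.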